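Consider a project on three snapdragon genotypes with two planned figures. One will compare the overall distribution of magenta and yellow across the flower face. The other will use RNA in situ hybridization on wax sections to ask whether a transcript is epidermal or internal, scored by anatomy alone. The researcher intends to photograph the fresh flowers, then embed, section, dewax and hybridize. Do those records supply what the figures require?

Start from how each image arises. A fresh photograph collects light from the whole curved petal face. An in situ image collects it from one thin slice. Assigning colour to regions of that slice therefore calls for some link between the two.

Embedded tissue can supply such a link. In snapdragon, soluble magenta and yellow pigments can persist visibly in wax sections before disappearing during dewaxing and later processing, although the supporting evidence is meagre. It follows that anyone relating pigment to signal within a section should inspect it in wax and photograph any colour.

Next, ask whether either figure makes that comparison. The first compares whole-flower patterns among genotypes, so it needs the entire petal face, which a fresh photograph shows and a slice does not. The second assigns signal to tissue layers, which are recognized by their structure. Neither requires the colour of an individual section, so losing it removes nothing from the analysis.

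The planned records are therefore the right ones. Photograph the flowers fresh and run the in situs as usual.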